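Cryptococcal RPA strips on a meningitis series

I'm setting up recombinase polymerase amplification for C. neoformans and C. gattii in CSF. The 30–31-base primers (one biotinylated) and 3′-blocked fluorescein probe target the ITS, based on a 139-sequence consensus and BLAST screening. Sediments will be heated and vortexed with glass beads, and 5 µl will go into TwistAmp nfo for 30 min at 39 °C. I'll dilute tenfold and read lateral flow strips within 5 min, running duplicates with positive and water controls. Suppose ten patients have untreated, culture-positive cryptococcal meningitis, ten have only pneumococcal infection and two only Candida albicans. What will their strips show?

RPA uses recombinase to pair primers with homologous DNA, and a test band forms when the probe binds its target, is cut by Nfo and is extended into a product carrying both fluorescein and biotin. Although 39 °C permits some mismatches, a cross-reaction would need both long primers and the internal probe to match one region. Pneumococcus has no fungal ITS, and Candida's spacers are far too divergent. Bead disruption should release ample multicopy target from untreated, culture-positive cryptococcal CSF.

The ten cryptococcal patients should therefore show both test and control lines in duplicate, as should the positive control. The ten pneumococcal samples, both Candida samples and the water should show only the control line.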